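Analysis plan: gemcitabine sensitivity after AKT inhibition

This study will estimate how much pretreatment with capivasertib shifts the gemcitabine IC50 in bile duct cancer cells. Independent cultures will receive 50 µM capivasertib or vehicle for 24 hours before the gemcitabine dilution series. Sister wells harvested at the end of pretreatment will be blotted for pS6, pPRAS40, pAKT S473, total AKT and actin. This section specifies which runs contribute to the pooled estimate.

Runs will be included when actin is uniform and actin-normalized pS6 and pPRAS40 fall below preset fractions of vehicle. Total AKT may be reduced or unchanged. Extended treatment with ATP-competitive inhibitors can deplete it, so insisting on stability could exclude effective pretreatments and bias the IC50 shift.

Three pilots, completed before any gemcitabine data are collected, will fix the thresholds and the anticipated pAKT response, typically a rise although a fall is possible. We will then average the paired log IC50 ratios across all eligible runs.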